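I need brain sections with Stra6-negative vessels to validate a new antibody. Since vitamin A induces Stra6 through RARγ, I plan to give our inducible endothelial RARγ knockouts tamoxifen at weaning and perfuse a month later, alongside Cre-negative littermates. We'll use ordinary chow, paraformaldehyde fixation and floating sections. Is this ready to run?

You're shutting off production of something the tissue will already contain, and cells can keep what earlier conditions gave them. Freshly diluted bacteria, similarly, can seem not to induce a protein, possibly because the controls still hold a supply from overnight growth.

Your chow will induce Stra6 before tamoxifen, and expression lasts for weeks afterwards, probably as old protein. A good antibody would stain your supposed negatives, and you might discard it as nonspecific.

Change the order so that the receptor goes before the vitamin arrives. Use vitamin A-free feed from embryonic day 14, checking pup growth. Give both genotypes tamoxifen at four weeks (2 mg daily for three days). Then feed 14,000 IU/kg from week five to recover your positive controls, and perfuse at week six.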